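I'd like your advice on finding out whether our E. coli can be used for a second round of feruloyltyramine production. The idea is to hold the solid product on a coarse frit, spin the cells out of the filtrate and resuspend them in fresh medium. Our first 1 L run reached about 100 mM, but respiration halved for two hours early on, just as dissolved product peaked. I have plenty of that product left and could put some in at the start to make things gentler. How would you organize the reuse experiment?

Your experiment depends on cells getting through the frit, so leave that product out. It would act as seed, removing the peak but risking a clogged filter that traps your cells. Seeding may help respiration recover, but it does not prevent the drop or raise titer, and your culture already recovers unaided.

Repeat the run unseeded and let the product supersaturate and precipitate by itself. Harvest while respiration is still healthy, because a lasting fall with accumulating substrate signals failing metabolism. Vacuum-filter immediately through 16–40 µm sintered glass, as stored broth filters worse. Remove the cell-containing filtrate before washing the cake with 2% HCl, so the acid never reaches those cells.

Spin down and resuspend the cells, then compare their production rate per unit biomass with that of fresh cells. Calculate cell recovery as filtrate biomass divided by harvest biomass, using counts, since crystals distort optical density.

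Reuse itself is unproven, and the evidence against seeding is thin. If unseeded broth clogs, test seeds against an unseeded control by filtration time and recovery.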